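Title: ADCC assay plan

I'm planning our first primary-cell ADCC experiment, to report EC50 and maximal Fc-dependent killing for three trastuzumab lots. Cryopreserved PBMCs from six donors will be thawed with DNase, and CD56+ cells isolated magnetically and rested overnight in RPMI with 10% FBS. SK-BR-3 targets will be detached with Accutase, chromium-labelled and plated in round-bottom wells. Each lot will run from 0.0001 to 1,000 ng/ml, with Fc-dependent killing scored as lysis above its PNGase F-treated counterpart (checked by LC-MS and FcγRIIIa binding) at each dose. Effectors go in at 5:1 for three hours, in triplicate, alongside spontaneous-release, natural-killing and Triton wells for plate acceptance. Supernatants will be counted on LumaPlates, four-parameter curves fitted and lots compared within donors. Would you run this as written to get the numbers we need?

Chromium release records loss of target membrane integrity, whatever causes it. Spontaneous-release wells cover leakage after detachment, and natural-killing wells cover antibody-independent lysis. Trastuzumab's effects on HER2 signalling should release little chromium within three hours. Thawed NK cells can be sluggish, but overnight rest, enrichment and HER2-rich targets make 5:1 reasonable, while comparisons within donors accommodate Fc receptor differences.

The more consequential question is whether the PNGase F-treated antibody represents zero Fc activity at every dose. Deglycosylation greatly weakens FcγRIIIa binding, but a trace of glycosylated antibody may survive, and densely coated targets may allow weak interactions to trigger NK cells. Trastuzumab ADCC is very potent, with half-maximal killing at roughly 1 ng/ml as an order-of-magnitude estimate. At 1,000 ng/ml, just 0.1% residual activity would then produce about half-maximal killing. LC-MS and a binding assay could both indicate essentially complete treatment while missing that amount.

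If the treated antibody were truly inert, its curve would stay at the natural-killing level and subtraction would be harmless. If it is merely much less potent, its curve will rise after the intact antibody has reached its plateau. Subtraction will then remove genuine Fc-dependent killing and bend the top of the curve downward. A four-parameter fit would tend to underestimate both the maximum and the EC50. Small differences in digestion could also masquerade as differences between lots, consistently across all six donors. The plate acceptance wells would not flag this because they contain no treated antibody. Dropping the highest doses is an unreliable remedy, since the onset of residual killing will vary by donor.

Run the experiment with one change to the scoring: calculate killing above each donor's no-antibody natural-killing wells, fit those curves, and show the PNGase F curves separately as evidence of Fc dependence. The amount of residual activity is uncertain, but the risk of distorting both requested numbers is substantial, and the wells already planned very likely provide the sounder baseline.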